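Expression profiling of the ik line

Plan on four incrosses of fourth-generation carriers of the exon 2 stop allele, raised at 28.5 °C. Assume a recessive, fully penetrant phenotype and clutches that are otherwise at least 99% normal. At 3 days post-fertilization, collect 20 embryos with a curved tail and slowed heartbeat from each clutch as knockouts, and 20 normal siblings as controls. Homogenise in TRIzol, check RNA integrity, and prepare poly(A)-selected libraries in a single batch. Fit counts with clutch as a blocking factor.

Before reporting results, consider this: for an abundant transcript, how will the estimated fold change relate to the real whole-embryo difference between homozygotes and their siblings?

Each incross should give one quarter homozygotes and three quarters heterozygous or wild-type siblings. Because embryos are chosen by appearance, the estimate depends on how closely appearance follows genotype.

With full penetrance, homozygotes show the phenotype and stay out of the control pool. The remaining error is an unrelated deformed sibling being collected as a knockout. In 400 embryos, expect about 100 homozygotes and at most three or four abnormal siblings. Even if every one of those had both a curved tail and a slow heartbeat, they would make up only about 3% of the affected embryos, or less than one per pool of 20 on average.

Assuming similar RNA yields and normal expression in those siblings, that worst case would turn a true fourfold increase into roughly 3.9-fold, and a true fourfold decrease into roughly 3.7-fold. A nearly absent transcript would appear at a few percent of the control level. These shifts are too small to alter the interpretation, so sorting by phenotype is adequate.

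About two thirds of the controls will be heterozygous, which is appropriate for a comparison with siblings. Pooling averages variation between embryos, blocking accounts for differences between clutches, and preparing the libraries together avoids a batch difference between groups. An abundant transcript has little counting noise, so its precision will depend mainly on how consistent the effect is across the four pairs.

Report the normalised fold change with its confidence interval. It should closely match the real whole-embryo difference in the transcript's relative abundance between homozygotes and their siblings at 3 days.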